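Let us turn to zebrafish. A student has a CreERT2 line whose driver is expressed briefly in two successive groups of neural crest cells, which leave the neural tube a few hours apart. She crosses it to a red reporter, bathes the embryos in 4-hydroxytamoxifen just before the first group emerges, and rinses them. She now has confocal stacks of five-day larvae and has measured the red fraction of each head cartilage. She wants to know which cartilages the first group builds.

Her reddest cartilage could come from the second group. Labelling depends on driver strength as well as drug timing, and Cre activity can outlast a rinse. If later cells make more Cre, they may recombine better on less drug. She should check by staining both stages together for the oestrogen receptor domain and comparing nuclear intensity. Then she should treat successive batches progressively later and compare cartilages within each larva. Those that lose label first come from the earlier group. To mark that group directly, she needs a driver the second group lacks.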